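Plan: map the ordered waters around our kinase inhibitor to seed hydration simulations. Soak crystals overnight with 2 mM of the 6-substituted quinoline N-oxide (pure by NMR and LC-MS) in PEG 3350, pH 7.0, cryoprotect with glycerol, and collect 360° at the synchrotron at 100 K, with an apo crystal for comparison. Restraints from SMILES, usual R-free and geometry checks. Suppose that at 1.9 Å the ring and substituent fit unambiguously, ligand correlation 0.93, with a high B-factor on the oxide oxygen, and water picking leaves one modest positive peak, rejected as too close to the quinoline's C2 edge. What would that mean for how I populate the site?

A modest peak could simply be a partly occupied water, but the reason for its rejection bothers me. A water touching an aromatic CH should lie a little over 3 Å from the carbon and would normally pass. One much closer could occupy only those sites lacking ligand. The apo crystal can test that, although such convincing ring density leaves limited room for empty sites. Glycerol should give a larger feature, and a flipped quinoline should misplace the 6-substituent.

The oxide's high B-factor is also odd, since that oxygen is bonded directly to a rigid, well-ordered ring. It has little freedom to move independently, so refinement may be compensating for low occupancy. X-ray reduction of the N–O bond during a full rotation could explain that, but would not readily explain new density specifically beside C2.

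Oxygen missing from N1 and appearing at C2 suggests a single cause. Quinoline N-oxides can photorearrange in water to quinolin-2(1H)-ones, and my overnight soak and mounting have no stated protection from light. The purity data describe the starting material, and the product has the same mass. At 2 mM, even slight conversion could supply a substantial share of the bound ligand if the lactam binds better, which is plausible in a kinase. Nearly all the atoms would superimpose, so a correlation of 0.93 would survive, while my SMILES restraints would enforce the original structure. This matters for hydration because an N-oxide acceptor becomes an NH donor beside a carbonyl, reorganising the neighbouring waters.

I think partial rearrangement is the leading explanation, though one peak at 1.9 Å cannot prove it. I will put no water there, and will withhold this network from the simulations while I test a two-species refinement, looking for an in-plane oxygen about 1.25 Å from C2. For the waters I actually use, I will soak and mount with fresh compound under red light, expecting the peak to vanish if light was responsible.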